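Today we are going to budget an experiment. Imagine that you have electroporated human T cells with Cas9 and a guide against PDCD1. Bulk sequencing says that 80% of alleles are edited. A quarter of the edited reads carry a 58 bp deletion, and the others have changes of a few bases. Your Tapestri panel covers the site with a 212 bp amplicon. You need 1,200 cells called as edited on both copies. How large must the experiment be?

Many of you will start from 80%, since the primers sit outside all the edits. But a primer can bind perfectly to an allele that never reaches your results. With short amplicons, droplet assays can miss a large part of the deletions longer than about 40 bp. The suspected reason is poor recovery of the shortened product. A caller typically wants ten reads and a 20% allele fraction, and a faint allele fails that test.

First, take two numbers from bulk. E, the edited fraction, is 0.80. L, the share of edited reads with long deletions, is 0.25.

Second, subtract. Taking 58 from 212 leaves 154 bp. Panels normally run from about 190 to 295 bp, and you should distrust anything below roughly 170. If you can, try a longer amplicon whose reads still reach the cut, although that remedy is unproven.

Third, and this matters most, plan as though only the small indels will show up. E × (1 − L) gives 60%, with missed alleles scored as unedited. If your software excludes them, divide by 1 − E × L to get 75%. Budget on 60%. Your cells are no less edited, but you may see less of it.

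Fourth, put one population through both assays as a pilot. Compare allele-level rates and indel-length histograms at every target. A shortage of long deletions alone points to the assay. Raw junction reads, depth per cell, and uncalled cells help you tell whether the library or the caller lost them.

Fifth, divide the cells you need by the pilot's biallelic fraction and genotyping rate. Supposing those were 0.40 and 0.75, you would need 4,000 recovered cells. Remember that missing alleles distort zygosity too.

The evidence here is slim, the cutoffs are provisional, and bulk PCR has biases of its own. Drop the discount when long deletions are rare or your pilot finds them.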